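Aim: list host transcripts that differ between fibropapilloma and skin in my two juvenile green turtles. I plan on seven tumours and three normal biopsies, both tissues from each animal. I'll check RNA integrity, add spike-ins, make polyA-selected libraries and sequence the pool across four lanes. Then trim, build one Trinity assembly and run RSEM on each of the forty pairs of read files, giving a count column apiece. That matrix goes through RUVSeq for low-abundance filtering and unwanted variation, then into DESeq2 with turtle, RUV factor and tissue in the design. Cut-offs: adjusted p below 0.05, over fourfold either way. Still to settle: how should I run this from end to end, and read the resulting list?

Forty columns represent only ten biopsies. Lanes resequence the same libraries, so treating them as replicates would understate standard errors and admit false positives, even with a fourfold cut-off. Could DESeq2's own assumptions drive the list? With correct replication, changing package should mostly shuffle borderline transcripts, leaving large, consistent differences intact.

I'll check that lanes agree, then merge them per library before RSEM, giving ten columns. Next come filtering, estimating one RUV factor, and fitting turtle, RUV factor and tissue to the unnormalised counts. After applying my cut-offs, I'll annotate and remove non-host contigs. The list will describe seven tumours versus three skin biopsies in these two turtles, providing candidates to confirm in more animals.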